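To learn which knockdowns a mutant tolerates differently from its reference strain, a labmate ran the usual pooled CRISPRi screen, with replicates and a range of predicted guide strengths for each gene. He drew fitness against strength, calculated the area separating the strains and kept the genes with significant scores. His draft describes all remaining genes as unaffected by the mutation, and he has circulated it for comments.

"Unaffected" goes too far. A very sensitive gene can become more sensitive with almost no change in area, since all but its feeblest guides hit the depletion floor in both strains.

He should also evaluate f_mutant(0) − f_reference(0), the fitted fitness gap at zero predicted strength, using curves with free intercepts. Any gene whose 95% interval for this gap excludes zero joins the area hits, however small its area. The interval should reflect replicate variation, and several weak guides should support the call. That combined list is what belongs in the draft.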